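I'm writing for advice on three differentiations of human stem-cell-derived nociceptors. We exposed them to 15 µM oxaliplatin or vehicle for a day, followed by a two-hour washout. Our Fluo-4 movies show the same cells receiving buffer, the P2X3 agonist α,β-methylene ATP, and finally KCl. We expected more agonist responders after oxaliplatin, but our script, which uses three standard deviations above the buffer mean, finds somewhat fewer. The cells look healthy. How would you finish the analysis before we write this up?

Hold off on reporting a decrease, and open the buffer traces from the treated wells. Oxaliplatin can make nociceptors respond to the mechanical disturbance of an addition, even after washout. Your script would treat those transients as noise. It takes only about one reacting cell in ten to push the cutoff up to the size of those transients, and agonist responders then drop out of the count.

I would proceed as follows.

First, recalculate ΔF for each addition by subtracting the immediately preceding baseline from the smoothed peak. Make sure that the signal has settled before the agonist arrives. Plot the buffer values and your current cutoffs by treatment, looking for a tail of large events after oxaliplatin.

Second, combine the vehicle buffer data from all three differentiations, provided that acquisition settings match. Pick a single ceiling, C, that clears their noise and lies under convincing agonist or KCl responses. Lock it in before rerunning the comparison.

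Third, make the essential change to your script, using every cell in the well:

`cutoff = min(mean(buffer_dF) + 3*SD(buffer_dF), C)`

A cell is positive when its agonist ΔF exceeds this value. Quiet wells keep their own cutoff, while reactive wells can no longer raise theirs without limit.

Fourth, present the percentage of cells with buffer ΔF above C as its own outcome. Increased mechanical sensitivity may be part of the drug's effect.

Fifth, check specificity, because the ceiling cannot tell whether a cell answered the agonist or its delivery. Rerun the comparison without buffer responders, bearing in mind that this may exclude the most sensitized cells, and add wells with a P2X3 antagonist. A lower oxaliplatin dose may also help.

Experience with this formula is narrow, so confirm that your conclusion holds over a sensible range of C. Capped wells with jittery baselines can give false positives, and if noise and real peaks overlap extensively, you should not use this approach.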